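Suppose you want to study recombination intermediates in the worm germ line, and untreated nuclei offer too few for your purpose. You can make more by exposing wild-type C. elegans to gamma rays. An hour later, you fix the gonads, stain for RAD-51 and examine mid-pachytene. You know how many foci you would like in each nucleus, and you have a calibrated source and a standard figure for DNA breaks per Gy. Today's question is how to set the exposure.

These nuclei gain only about 0.7 RAD-51 foci per Gy at one hour. The standard yield of 2 to 2.3 breaks per Gy, inferred from low-dose crossover markers and mammalian cells, is about three times larger. Divide your target by that yield and you will badly underdose. We do not know whether fewer breaks form or some are repaired quickly or without RAD-51, so always report foci as foci.

Begin with what you can count. Expect about 12 foci at 10 Gy and 25 at 30 Gy, endogenous ones included. Within roughly that range, subtract five from your target and divide by 0.7. For 25 foci, you get close to 30 Gy, where the break yield would have suggested about 12 Gy.

Next, run a pilot reaching well above your estimate, in this case 0, 10, 20, 30 and 45 Gy. Irradiate 22 to 24 hours after L4, fix an hour later, and score at least six gonads per dose across two biological replicates.

Score the stage you intend to study, because premeiotic and late pachytene nuclei show fewer foci. Exclude the intensely stained apoptotic nuclei near the mid-to-late pachytene transition. Collect three-dimensional stacks at 0.2 micrometer steps and deconvolve them. Where foci run together, divide track length by the mean diameter of a single focus. Then interpolate your dose and confirm it in an independent batch.

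If you want normal-looking intermediates, also trace the axes and divide them into thirds. Normally about 80% of foci sit in the outer thirds, against 67% for an even spread. That preference holds through 30 Gy but is essentially gone at 60, so favor 30 or less.

These values come from one laboratory, and experience elsewhere is mixed. Let your pilot decide, and recalibrate for any new recovery time, imaging method, tagged strain, or repair or chromatin mutant.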